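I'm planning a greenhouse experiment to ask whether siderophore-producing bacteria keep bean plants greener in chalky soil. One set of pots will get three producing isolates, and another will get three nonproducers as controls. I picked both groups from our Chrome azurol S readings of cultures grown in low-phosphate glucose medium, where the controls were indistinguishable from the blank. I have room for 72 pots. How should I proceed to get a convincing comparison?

Verify your controls before sowing. Bacteria that test negative on glucose can produce plenty on other substrates, and roots supply many, so both treatments might contain producers.

Regrow all six on glucose and succinate side by side, plus another carbon source if possible. Include full-phosphate cultures, because low phosphate can reduce output, and dilute those supernatants and their blanks fivefold in water for the assay. Replace any control that turns positive in any condition or makes a halo on Chrome azurol S agar. Then randomize the pots, including some uninoculated ones.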